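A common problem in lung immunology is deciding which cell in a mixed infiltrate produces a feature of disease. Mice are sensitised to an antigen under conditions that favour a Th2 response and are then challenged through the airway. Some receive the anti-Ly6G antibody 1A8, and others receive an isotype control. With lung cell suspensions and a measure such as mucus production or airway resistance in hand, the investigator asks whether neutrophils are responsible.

Most people begin by confirming that neutrophils have gone and then assign any difference to them. This seems safe because 1A8 spares the monocytes that anti-Gr-1 removes. In type 2 inflammation, however, many eosinophils can express low to moderate Ly6G and be lost as well. The proportion must be established for each model.

Start by staining eosinophils from inflamed animals that have not received 1A8, setting the threshold with a fluorescence-minus-one control. Naive animals may give a misleading answer.

Next, define both granulocytes without Ly6G. The injected antibody hides the epitope, and requiring eosinophils to be Ly6G-negative excludes those most at risk. Lung eosinophils have high side scatter and are CD11b-positive, Siglec-F-positive and CD11c-low. Neutrophils can be found among CD11b-positive, Ly6C-intermediate cells outside that gate. Verify both on cytospins.

The decisive step is to obtain absolute numbers of eosinophils, neutrophils and CD4 T cells. For each, percent loss equals 100 × (1 − treated count / isotype count). If eosinophils have fallen, add an eosinophil-directed treatment, such as anti-CCR3, with a separate isotype control. It must preserve neutrophils and deplete eosinophils at least as deeply as 1A8.

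A 1A8 effect supports a neutrophil contribution when eosinophils survive, or when their removal alone changes nothing. When both treatments alter the outcome, eosinophil loss may explain both, and giving 1A8 to mice already lacking eosinophils can expose a separate neutrophil role. When neither does, neither cell appears necessary at that depth of depletion, and CD4 T cells and IL-13 should be tested next.

Counts cannot show whether eosinophils were removed directly or lost recruitment signals from neutrophils, and their decline does not prove that they caused the phenotype. Pending these checks, describe the finding as an effect of anti-Ly6G treatment that may involve either population.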